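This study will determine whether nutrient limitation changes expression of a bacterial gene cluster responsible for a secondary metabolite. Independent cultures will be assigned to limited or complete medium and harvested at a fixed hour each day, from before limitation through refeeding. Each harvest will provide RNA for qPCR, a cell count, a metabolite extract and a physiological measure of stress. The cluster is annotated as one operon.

Outcomes. Every gene will be classified by function and assayed as a separate outcome. No marker will substitute for the cluster, because co-transcribed genes can respond in opposite directions or not at all. The frequency of such behavior is uncertain, so agreement will be tested.

Estimation. After confirming near-perfect efficiency, we will define ΔCq as target Cq minus mean reference Cq. Control minus limited ΔCq will give daily log2 fold changes with confidence intervals. These will remain unpooled and be compared with metabolite per cell and stress, allowing roughly a day's delay.

Agreement. A mixed model of ΔCq will include gene, treatment, day and all interactions, with culture and RNA sample as random effects. Terms involving gene and treatment together will test divergence. Positive findings will be checked through between-gene Cq differences and second amplicons.

Reporting. A pathway response will be declared only for concordant genes across the cluster. Otherwise, results will be given individually, noting which parallel the metabolite. Absence of effect will require every interval to lie within a margin fixed beforehand. Conclusions will not extend to genes whose assays fail.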